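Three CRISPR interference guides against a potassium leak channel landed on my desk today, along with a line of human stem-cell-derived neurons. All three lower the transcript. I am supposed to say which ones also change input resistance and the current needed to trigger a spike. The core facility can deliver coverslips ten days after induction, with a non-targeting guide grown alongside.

What will these cells be like at ten days? If the leak current has barely appeared, even complete repression will do little, and I would wrongly call the guides inactive. The non-targeting cells would be equally young. They would account for drift while leaving me with hardly any effect to detect, and normalising to cell size would not help.

The precedent I have in mind is DPP6 knockdown in mouse granule neurons, which shows more clearly once they stabilise at around two weeks. That evidence is limited and does not separate maturation from longer knockdown. Human neurons may take far longer, so I must find their plateau myself.

I will ask for enough coverslips to sample control and knockdown cells weekly. I am looking for strong repetitive firing in controls, without sodium channel blockers, and for steady resting potential and input resistance across successive ages. Once I see that, I will fix the window, order fresh differentiations and interleave all guides within it, measuring G = ΔI/ΔV near rest and threshold current.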